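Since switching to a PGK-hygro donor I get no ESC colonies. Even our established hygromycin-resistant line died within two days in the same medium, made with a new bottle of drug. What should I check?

Suspect the new hygromycin first, most likely a higher dose than you intended. Your established resistant line died too, so there is no reason yet to blame the donor.

Compare the old and new labels and redo the dilution. Solutions commonly come at 50 or 100 mg/ml, and some are considerably stronger, so your usual volume could be an overdose. Check that it really is hygromycin B, whether it is specified by mass or activity units, and how any powder was dissolved. Mouse ESCs are usually selected at about 100 to 200 µg/ml, with sensitive cells dying over four to seven days. Resistant cells dying in two suggests a large excess or the wrong drug, such as puromycin.

The next possibility is that batch of medium, for example too much 2-mercaptoethanol or a missing supplement, in which case remake it. If you use feeders and recently changed them, check that they are hygromycin resistant, as DR4 feeders are.

One plate should separate these. Seed freshly recovered resistant cells and parental cells in known good medium with 0, 50, 100, 150, 200 and 400 µg/ml of the new drug. Include the old or a borrowed lot at your usual dose, and the suspect base medium without drug if any remains. Death without drug implicates the medium, while resistant cells dying only with the new lot at a matched dose implicates the bottle. Use the lowest dose that clears the parent within a week and spares the resistant line. If there is no such dose, replace the bottle.

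Then repeat the transfection, allowing 24 to 48 hours of recovery before selection and expecting colonies after about eight to twelve days. Carry the resistant line and a mock transfection alongside, and freeze some unselected transfected cells so you can reselect if needed. Only if the controls behave and you still get nothing would I sequence the donor's cassette and check delivery with a known working hygro plasmid.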